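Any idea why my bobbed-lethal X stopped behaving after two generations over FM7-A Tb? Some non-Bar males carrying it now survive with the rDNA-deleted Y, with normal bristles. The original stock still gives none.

My best bet is that rDNA came in on a fourth chromosome. FM7-A is an X;4 translocation, with its rDNA and X tip on an unmarked fourth. Non-Bar sons can inherit that fourth, giving full viability and normal bristles with your bobbed-lethal X unchanged.

To check, cross about ten survivors individually to C(1)DX females, whose compound X lacks rDNA. Daughters get their father's Y, so if it is the deleted one, they live only with another rDNA source. Confirm by looking for an enlarged fourth in DAPI neuroblast squashes.

Nondisjunction also gives non-Bar sons, so check the survivors for their father's X markers. Paternal markers with fertility point to XXY mothers supplying a normal Y, while sterility suggests XO. Test mothers singly too, since XXY females give many exceptional sons and normal females very few. Squashes will confirm an extra Y.

Less likely, the X has regained rDNA, through rare exchange or by magnification. Magnification is mainly a concern if it passed through rDNA-deficient males. In either case, survival will follow that X in a retest, and rDNA qPCR can support it once the fourth is excluded.

Whichever it is, restart from the original stock with several single-female lines and keep those that give no survivors. Use another balancer, such as FM7c, and avoid FM7-A for bobbed work. Use tester males with a visibly marked X, so exceptional sons are obvious at a glance.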